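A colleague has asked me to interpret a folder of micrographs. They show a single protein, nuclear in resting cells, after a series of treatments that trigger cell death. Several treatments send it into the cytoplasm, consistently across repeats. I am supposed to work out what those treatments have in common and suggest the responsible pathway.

Before hunting for overlap, I should ask what else leaves these nuclei. Otherwise I could lump regulated movement together with general escape. After all, TNF plus Smac mimetic releases RARγ without RARα, whereas TNF plus cycloheximide and z-VAD releases both. I'll request images of a nuclear paralog of comparable size for every condition, keeping cells, labeling and early time points alike. Only treatments that move our protein while sparing its paralog will count as selective. Until then, my reply will describe the location and say that specificity remains untested.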